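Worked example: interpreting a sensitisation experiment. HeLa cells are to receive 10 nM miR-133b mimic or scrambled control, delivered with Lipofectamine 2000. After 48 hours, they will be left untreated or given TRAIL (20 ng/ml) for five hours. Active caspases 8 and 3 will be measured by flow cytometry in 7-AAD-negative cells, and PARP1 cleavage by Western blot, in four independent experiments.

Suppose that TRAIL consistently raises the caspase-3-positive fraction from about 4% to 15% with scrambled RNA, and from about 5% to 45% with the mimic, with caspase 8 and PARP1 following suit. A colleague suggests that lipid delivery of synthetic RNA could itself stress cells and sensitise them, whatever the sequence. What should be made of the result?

The deciding detail is that the scrambled control receives the same lipid and the same 10 nM dose of synthetic RNA for the same time. Transfection can stress cells, but any stress that is independent of sequence is shared by both groups.

With scrambled RNA, TRAIL adds about 11 percentage points of caspase-3-positive cells. With the mimic, it adds about 40. Delivery might contribute to the 11-point response, but it cannot account for the extra 29 points. The similar baselines of 4% and 5% also give no sign that the mimic preparation is simply more toxic. Untransfected cells would show how much delivery alone contributes, but would not alter this comparison.

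The colleague's suggestion therefore does not explain the result. Across four experiments, the miR-133b mimic sensitises HeLa cells to TRAIL, increasing the induced caspase-3 response between threefold and fourfold while causing little apoptosis by itself. The matching caspase 8 activation and PARP1 cleavage support stronger signalling through the death-receptor pathway.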